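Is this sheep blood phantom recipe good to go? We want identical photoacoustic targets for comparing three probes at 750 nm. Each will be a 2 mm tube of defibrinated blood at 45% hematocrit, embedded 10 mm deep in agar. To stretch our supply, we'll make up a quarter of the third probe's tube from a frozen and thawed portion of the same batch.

**Best answer:** Your targets match in pigment content but differ in how the pigment is contained. In turbid samples that can change the signal, probably because scattering governs where light is absorbed.

Freezing ruptures red cells, so I suspect the third tube will be dimmer and you'll wrongly blame its probe. In concentrated human blood, near-infrared amplitude falls roughly in proportion to the fraction lysed, although total hemoglobin is unchanged. Sheep cells in your geometry may give a different size of effect.

Fill all three tubes from one well-mixed, unfrozen pool. If you must use thawed blood, first compare the unfrozen blood with your 3:1 mixture on a single probe, matching fluence, position and oxygenation, and confirm equal total hemoglobin by a separate assay. If the effect carries over, the mixture should read roughly a quarter lower.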